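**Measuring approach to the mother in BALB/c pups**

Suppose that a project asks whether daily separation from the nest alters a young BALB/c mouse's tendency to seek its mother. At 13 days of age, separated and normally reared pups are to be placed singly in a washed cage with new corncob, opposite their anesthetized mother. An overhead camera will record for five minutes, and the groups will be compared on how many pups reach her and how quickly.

Settle the bedding first. Practical experience with 13-day-old C57BL/6J pups is that most freeze on an entirely clean floor, for reasons that are unknown. If BALB/c pups do likewise, both groups will fail to arrive, which could conceal an effect of separation. With some soiled home bedding mixed in, about nine in ten normally reared C57BL/6J pups approach. That recipe is workable, though neither proven superior in a direct comparison nor shown to be the best ratio. It applies to five-minute trials on corncob at about 600 lux with a urethane-anesthetized mother, and another strain calls for a check.

1. Reserve soiled bedding from each litter's cage, matching the sampling location and days since cage change.
2. For a standard cage, mix 30 cc of it with 100 cc of clean corncob and spread it evenly.
3. Randomly assign control littermates from several litters to this mixture or to clean corncob, all in one session.
4. Position the anesthetized mother consistently, start each pup alone at one end, and film for five minutes. Keep the mother and waiting pups warm.
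5. Between pups, clean and dry the cage and lay fresh bedding of the assigned kind.
6. Define zones along the mother's belly and back. Score entry into either, latency, time in the zones and mean distance to the nearer one.
7. Score immobility separately, since staying put and moving away both produce a failure to arrive.

If pups approach well on both floors, omit the mixture. If they freeze on both, revisit the bedding before lengthening the trial. If the mixture reduces freezing, adopt it for both rearing groups.

Run the main experiment on the floor that this check supports. Retain pups that never arrive as censored observations, account for litter, and report immobility beside approach.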